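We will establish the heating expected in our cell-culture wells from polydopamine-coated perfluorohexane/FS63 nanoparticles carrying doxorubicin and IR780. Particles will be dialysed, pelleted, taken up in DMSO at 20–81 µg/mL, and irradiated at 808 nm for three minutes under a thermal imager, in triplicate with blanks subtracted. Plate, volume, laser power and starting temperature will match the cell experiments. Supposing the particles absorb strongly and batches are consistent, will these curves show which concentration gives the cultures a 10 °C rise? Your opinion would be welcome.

Let's imagine that the triplicates agree and the blanks are flat, yet our chosen concentration warms the cultures by only 6 °C. What could we have missed? We matched the plate, volume, laser and starting temperature, but we calibrated in DMSO, and the cells sit in aqueous medium.

We can start with the heat balance. DMSO takes roughly 2.1 J to warm one millilitre by one degree, while medium takes about 4.2 J. The same absorbed power therefore heats DMSO about twice as fast initially. Over three minutes, warming of the plastic and losses to the surroundings will narrow that gap, but they would have to dominate almost completely to erase it. Subtracting a blank removes the solvent's own laser heating and leaves this scaling error untouched.

Next, we should ask whether we still have the same absorber. DMSO dissolves IR780 and doxorubicin well, so it is likely to extract them and may disrupt the coated droplets. Free IR780 differs from packed dye in its spectrum, bleaching and conversion of light into heat. That could shift the result either way, so we can't rescue the curves by simply dividing by two. Consistent batches would just reproduce the error.

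So these curves will not identify the concentration we need, and they will most likely overstate the heating. From thermal properties alone, a 10 °C rise in DMSO might correspond to roughly 5–7 °C in medium, leading us to underdose. We should resuspend intact particles in the actual culture medium, including serum, and repeat the series with medium blanks, extending above 81 µg/mL if necessary. If the cells will be washed before irradiation, we should measure those washed wells, since only the retained particles will heat them.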